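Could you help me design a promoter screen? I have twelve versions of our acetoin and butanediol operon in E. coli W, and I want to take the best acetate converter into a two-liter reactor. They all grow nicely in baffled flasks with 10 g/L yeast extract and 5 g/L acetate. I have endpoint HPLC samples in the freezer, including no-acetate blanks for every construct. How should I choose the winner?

Rerun the screen in defined medium before choosing. Your blanks are right, but with that much extract, subtracting them may leave almost no acetate-dependent product to rank. Use buffered minerals, your acetate, vitamins and a single starting addition of roughly 0.9 g/L aspartate. Ideally, move the constructs into an ldhA adhE deletion host, which can help even in baffled flasks. Sum both products, subtract each construct's fresh blank, divide by acetate used, and rank those yields. The recipe has had limited testing, so first vary aspartate with one construct.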